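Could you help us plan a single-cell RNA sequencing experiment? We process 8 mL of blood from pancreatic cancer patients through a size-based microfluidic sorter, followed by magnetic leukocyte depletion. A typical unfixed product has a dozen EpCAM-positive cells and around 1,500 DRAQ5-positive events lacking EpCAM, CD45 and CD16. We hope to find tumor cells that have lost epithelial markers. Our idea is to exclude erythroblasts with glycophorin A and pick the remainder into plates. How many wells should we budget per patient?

Identify the bare nuclei before setting a budget. They can survive both enrichment steps because they are large and lack surface antigens, and they might represent around a thousand of your 1,500 events. Excluding glycophorin A-positive cells would concentrate them further, so most wells could receive an object with no cytoplasm.

1. On pilot samples, combine fluorescent concanavalin A with DRAQ5, your tumor markers, CD45/CD16, glycophorin A and CD41, and include brightfield. The lectin recognizes mannose-containing glycans on the nuclear envelope, giving you a positive signal for these objects.

2. Find a dose and threshold that distinguish deliberately isolated nuclei from intact cells, whose surfaces also bind some lectin. Include intact tumor cells so that you do not gate away your targets. Avoid permeabilizing. If you fix any pilot slides, try staining first and confirm that the distinction holds.

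3. Put tumor-marker-positive cells aside. Call the others bare nuclei if lectin-positive, leukocytes if CD45/CD16-positive, erythroblasts if glycophorin A-positive, or megakaryocytes if they have a continuous CD41 border and appropriate morphology. Require the other three stains to be below threshold each time, and disregard CD41 spots from adhering platelets. Keep other patterns unclassified.

4. Calculate each count divided by 8 mL, and each count divided by all DNA-positive, tumor-marker-negative events. The named classes can together exceed 90%. If yours fall well short, examine the stains and thresholds before adding markers.

5. Look at the scored nuclei to confirm that cytoplasm is absent, and put healthy blood through the identical procedure.

6. Budget one well per intact unclassified cell you can recover, plus your EpCAM-positive cells and controls. Unclassified cells are only candidates until molecular evidence supports a tumor identity.

Use your pilot counts for the order, since my estimate has a small evidence base and may not suit your device. Also, lectin staining cannot show whether a nucleus came from a tumor cell or was freed during processing.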